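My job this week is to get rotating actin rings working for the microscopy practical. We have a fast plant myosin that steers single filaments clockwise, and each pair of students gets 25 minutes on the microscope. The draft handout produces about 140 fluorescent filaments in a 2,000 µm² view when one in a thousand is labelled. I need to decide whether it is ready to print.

Gliding filaments first stream along the perfusion direction, and rings close only when they curve free. Crowding apparently hinders that escape. Our density is 140/(2,000 × 0.001) = 70 filaments/µm², so students would probably see only streams. I will cut it to about 15, near the onset of collective motion, which means 30 visible filaments per view. Binding without ATP, washing and then adding ATP should give mature rings in roughly ten minutes. That target has little support beyond one motor, so I will rehearse with ours before printing.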